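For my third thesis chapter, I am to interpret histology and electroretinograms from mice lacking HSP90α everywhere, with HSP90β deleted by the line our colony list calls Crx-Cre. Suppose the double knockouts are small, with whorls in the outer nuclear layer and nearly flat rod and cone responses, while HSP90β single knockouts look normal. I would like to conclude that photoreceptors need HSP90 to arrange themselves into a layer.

I need the construct's identity before writing that sentence. Whorls and small bodies are what the 12-kb Crx-Cre produces in this genotype, and it recombines in pigment epithelium too. The 219-kb BAC-Crx-Cre gives normal growth and grossly intact early layers, although most outer segments don't form. My electroretinograms won't distinguish the lines, since both severely impair rod and cone responses. Nor do healthy single knockouts vouch for the driver, because HSP90α can cover for deletion in the wrong tissue.

If ours is the 12-kb line, I cannot pin the whorls on photoreceptors. They might come from deletion outside the neural retina, or from earlier, wider or fuller deletion inside it, so tidy BAC layers wouldn't prove HSP90 irrelevant to layering either.

I should collect eyes at postnatal day 9, since BAC double knockouts retain only a few rows of photoreceptor nuclei by day 17. I also need HSP90β staining on sections, because inner retinal protein hides the loss on blots. I'll drop the layering claim and build the chapter around outer segment formation in BAC-Crx-Cre animals.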